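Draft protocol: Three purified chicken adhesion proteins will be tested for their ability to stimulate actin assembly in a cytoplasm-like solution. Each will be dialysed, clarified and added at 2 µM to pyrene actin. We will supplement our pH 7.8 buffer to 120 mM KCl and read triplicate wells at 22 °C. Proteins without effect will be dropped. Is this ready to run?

Comments: Candidates face rejection in a solution that is native in one respect and merely convenient in others. Because conditions can compensate for each other, that combination may suppress something the animal permits.

Here the salt may screen binding, with neither a bird's warmth nor near-neutral pH to assist assembly. Activated talin-vinculin loses nucleation in cool, alkaline buffer by 75 mM KCl, but works at 100 mM when warm and neutral. Whether yours do likewise is unknown, but raising salt alone could discard a real nucleator. Revise first:

1. Match all three variables to chicken cytoplasm, starting near 100 mM KCl, 41 °C and neutral pH, adjusted warm.
2. Pilot actin alone, lowering its concentration until the lag is measurable.
3. Test each protein in 25 mM KCl, pH 7.8, at 20 °C as well, before calling it inactive.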